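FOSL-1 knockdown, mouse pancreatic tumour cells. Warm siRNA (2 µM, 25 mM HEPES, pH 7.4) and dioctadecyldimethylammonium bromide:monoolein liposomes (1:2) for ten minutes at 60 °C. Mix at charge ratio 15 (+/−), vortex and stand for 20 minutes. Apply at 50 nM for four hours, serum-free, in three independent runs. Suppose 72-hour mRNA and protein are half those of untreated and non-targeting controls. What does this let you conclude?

The complexes deliver active siRNA and reduce FOSL-1 mRNA and protein by about 50% at 72 hours in these cells. The comparison with non-targeting siRNA shows that the reduction depends on the targeting sequence, and agreement between the two controls shows that the delivery procedure itself does not appreciably alter FOSL-1 expression.

The 60 °C step might give pause, since a short duplex in low-salt buffer could partly melt at that temperature. However, ten minutes at pH 7.4 without added divalent metals causes negligible RNA hydrolysis, and complementary strands at micromolar concentration readily reanneal on cooling. Any lasting damage would also weaken silencing, so it could not create the reduction seen here. The warming has a useful purpose, as it keeps the lipid above its chain-melting transition during mixing.

With transcript and protein agreeing across three independent runs, this can be recorded as a working partial knockdown at 50 nM and charge ratio 15, with about half the normal protein remaining on average across the population.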